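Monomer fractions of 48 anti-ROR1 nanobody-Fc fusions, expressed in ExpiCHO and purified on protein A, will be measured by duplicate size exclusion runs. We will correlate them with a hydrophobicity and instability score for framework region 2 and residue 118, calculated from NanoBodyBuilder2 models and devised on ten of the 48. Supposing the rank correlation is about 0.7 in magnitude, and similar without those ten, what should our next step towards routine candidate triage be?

Your readout is the share of eluting UV absorbance in the intact Fc dimer peak, so it reflects soluble material that survived expression, protein A elution and the column. Exposed hydrophobicity in framework 2 and around residue 118, the former light-chain interface, is a credible cause of self-association. If the score carried no information, you would expect a correlation near zero in the 38 molecules not used to devise it. A value of 0.7 there, with a rough 95% interval of 0.5 to 0.8, is hard to put down to fitting.

Could the assay itself create the trend? Sticky proteins can tail on the column, and large aggregates can be lost before detection. However, losing aggregates would make bad molecules look better, generally weakening the correlation, and tailing would have to distort integration across much of the panel to produce it. Your existing traces and peak areas should reveal anything that severe. Aggregation during acid elution may contribute, but with a common protocol that is a real liability you want to predict.

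The other question is how far the result extends. If the 48 come from a few clonal families, the remaining 38 may include close relatives of the original ten. That would matter if a couple of family differences carried most of the correlation. Nothing you describe shows this, and testing new lineages addresses it directly.

I would treat the score as a useful predictor and move to a prospective test. Freeze the calculation, choose a cutoff against your monomer requirement, and score a few dozen new, diverse nanobodies before expression, ideally including other targets. Make both predicted good and predicted poor candidates by the same process, then count how many failures the cutoff catches and how many good molecules it discards. If that trade-off is acceptable, use the score to prioritise expression, keeping size exclusion for the candidates you advance.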